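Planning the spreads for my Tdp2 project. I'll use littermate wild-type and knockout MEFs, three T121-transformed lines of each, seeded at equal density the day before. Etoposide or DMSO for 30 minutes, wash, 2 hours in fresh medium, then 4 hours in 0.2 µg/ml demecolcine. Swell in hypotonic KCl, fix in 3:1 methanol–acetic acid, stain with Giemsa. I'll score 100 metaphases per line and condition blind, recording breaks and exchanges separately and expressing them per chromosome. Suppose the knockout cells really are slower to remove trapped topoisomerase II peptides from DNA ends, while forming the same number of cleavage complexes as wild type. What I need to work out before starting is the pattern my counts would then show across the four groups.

I should see low, similar counts in both DMSO groups, a rise in etoposide-treated wild type, and a clearly larger rise in etoposide-treated knockouts. Both breaks and exchanges should increase, mostly as chromatid-type aberrations, since cells reaching metaphase within six hours were in late S or G2 during treatment.

Without drug, few complexes become abortive, so backup repair should cope. With etoposide, wild type can quickly unblock the ends for ligation by NHEJ. Knockout ends stay blocked longer or need nuclease processing, so more persist as breaks, and more have the opportunity to join the wrong partner and form exchanges.

Could G2 arrest hide the difference? It would have to exclude nearly all the extra damage from mitosis, but the checkpoint releases cells that still carry some breaks, and my recovery and collection periods give them time to arrive. It may lower the metaphase yield and narrow the gap, but the order should hold. I'll compare the etoposide-induced increase between genotypes, treating the three lines of each as replicates.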